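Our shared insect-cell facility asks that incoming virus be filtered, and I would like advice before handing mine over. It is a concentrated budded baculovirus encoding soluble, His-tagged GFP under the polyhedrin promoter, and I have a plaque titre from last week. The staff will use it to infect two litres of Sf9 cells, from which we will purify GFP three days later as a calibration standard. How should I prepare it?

The natural first choice is to filter, titrate and infect, and you should do exactly that. Concentrates need protecting from filters when their purpose is to carry free protein inside the envelope into recipient cells. Yours is an inoculum. The Sf9 culture will synthesise fresh GFP from the viral genome, so losing any GFP packed in the incoming particles does not matter.

Use the facility's standard low-binding filter, collect the virus aseptically and repeat the plaque assay on the filtrate. The staff can then infect at their normal multiplicity.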